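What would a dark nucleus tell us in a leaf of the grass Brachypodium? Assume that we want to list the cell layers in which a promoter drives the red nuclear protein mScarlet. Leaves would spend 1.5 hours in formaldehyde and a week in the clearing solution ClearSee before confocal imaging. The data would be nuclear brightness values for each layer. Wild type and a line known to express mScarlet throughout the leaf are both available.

First compare live, fixed-only and cleared positive leaves with identically treated wild type at matching depth and settings, scraping uncleared pieces just before imaging.

Brightness above background scales as protein made × fraction still fluorescent × fraction of light collected. Darkness therefore implies absence only when both fractions are adequate. In rice mesophyll, your preparation leaves tdTomato bright but mNeonGreen barely detectable. Brachypodium mScarlet could go either way.

If nuclei stay distinct, centres included, proceed. If clearing dims them, try scraping before three hours of fixation and recheck. If that fails, or fixation alone erases them, image live.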